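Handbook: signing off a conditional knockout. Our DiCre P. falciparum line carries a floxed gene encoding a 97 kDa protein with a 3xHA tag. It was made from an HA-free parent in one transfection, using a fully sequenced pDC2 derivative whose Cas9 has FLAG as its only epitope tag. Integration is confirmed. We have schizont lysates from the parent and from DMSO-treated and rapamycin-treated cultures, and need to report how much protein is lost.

Bands on an anti-HA blot come from every HA-bearing protein in the lysate, plus anything the antibody cross-reacts with. When the editing plasmid encodes 3xHA-Cas9, persistent enzyme can add a 168 kDa band and a presumed fragment near 95 kDa, so a target this size needs a Cas9-expressing control. Here Cas9 carries only FLAG, and the parent is a sufficient negative control.

1. Confirm excision by PCR, so that protein loss can be tied to loss of the gene.
2. Load equal amounts of the three stage-matched lysates, because expression can vary through the cycle.
3. Probe with anti-HA and a loading control. Avoid saturation, which distorts ratios.
4. Take the band near 97 kDa that is present with DMSO and absent from the parent as the target, since nothing else in these cells carries HA.
5. Subtract background, normalise to loading, and report percentage loss as 100 × (1 − rapamycin signal / DMSO signal).
6. Read any remaining band as residual target, which may reflect unexcised parasites or protein made before excision.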